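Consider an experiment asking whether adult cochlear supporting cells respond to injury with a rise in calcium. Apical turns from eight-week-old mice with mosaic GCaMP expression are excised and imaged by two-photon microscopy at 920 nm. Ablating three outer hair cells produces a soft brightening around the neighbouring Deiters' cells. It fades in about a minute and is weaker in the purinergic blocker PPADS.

These observations cannot yet identify calcium. Cochlear epithelium lacking any indicator can also brighten after damage, for a similar time, and PPADS reduces that signal too. The presumed cause is an optical change as ATP makes supporting cells shrink. The decisive step is therefore to repeat the ablation in indicator-negative littermates, matching age, turn, depth, laser power, detector gain and lesion size. Use several animals, because the signal is intermittent and one blank recording proves little.

Next, immunostain for GFP to locate expressing cells. Make standard-deviation projections, and outline those cells separately from diffuse patches. Non-expressing neighbours provide a further comparison within each field.

Subtract background from a region that stays quiet. Define F₀ as the mean over the 30 seconds before ablation, and calculate ΔF = F − F₀ and ΔF/F₀. Score a response when it exceeds baseline by three standard deviations and then declines. Include ΔF when comparing genotypes, since a dim baseline inflates the ratio.

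For diffuse activity, count pixels above a fixed threshold suited to the baseline noise. Subtract the running mean of the preceding 30 seconds and integrate the positive deflections. Omit the deflection immediately after ablation, assessing that interval from the regional traces.

Test PPADS within each cochlea, using a fresh site for each lesion, because pooling animals can conceal an effect. Include drug-free pairs to control for order, and repeat the design in negative tissue.

Accept a calcium response when it follows expressing cells' outlines and clearly exceeds the negative response. Its reduction by PPADS should also be greater. Inspect single cells, since brief, staggered transients can average into a slow hump. Without these controls, report a PPADS-sensitive fluorescence increase.

Bright, sharply cellular responses are probably mostly real. The indicator-independent signal rests on limited evidence, and its size relative to GCaMP must be measured locally.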